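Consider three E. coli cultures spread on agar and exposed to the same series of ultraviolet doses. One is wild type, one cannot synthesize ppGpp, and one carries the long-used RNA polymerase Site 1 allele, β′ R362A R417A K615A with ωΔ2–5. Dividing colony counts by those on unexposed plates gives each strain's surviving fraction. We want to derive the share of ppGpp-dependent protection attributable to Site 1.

A quick ratio of mutant defect to null defect would understate that share. To see why, take a simple model in which protection adds on a log-survival scale at a fixed dose.

Let Site 1 contribute A and other ppGpp targets contribute B. The null loses A + B. A mutant retaining a fraction r of site function loses (1 − r)A. The observed ratio is therefore

R = (1 − r) × A/(A + B).

R equals the desired share only when r is zero, and these counts cannot distinguish small A from large r.

The long-used allele mainly eliminates phosphate contacts while preserving guanine recognition. Residual binding is thus plausible, though unconfirmed. To drive r toward zero, remove the base contacts with β′ K615A I619A D622A Q623A, keeping ω intact. Verify lost binding by titrating purified elongation complexes against radiolabeled ppGpp alongside wild type. Expect R to approach one, with some shortfall at low doses.

The model also assumes that the mutation costs nothing by itself. Because this polymerase pauses less, confirm that it adds no sensitivity in ppGpp-null cells at doses leaving measurable survival.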